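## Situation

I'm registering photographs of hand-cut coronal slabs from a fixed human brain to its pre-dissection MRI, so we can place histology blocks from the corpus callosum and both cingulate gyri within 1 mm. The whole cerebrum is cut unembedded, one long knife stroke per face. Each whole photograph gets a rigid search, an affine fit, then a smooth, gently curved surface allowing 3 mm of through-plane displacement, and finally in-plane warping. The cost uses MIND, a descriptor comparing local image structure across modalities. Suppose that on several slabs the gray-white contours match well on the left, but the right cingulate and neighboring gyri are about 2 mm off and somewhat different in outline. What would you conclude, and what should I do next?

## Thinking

The difference in outline is the most useful clue. A gyrus pushed sideways largely keeps its shape, whereas one sectioned at another depth changes shape. That suggests you are comparing the right side with the wrong level of the MRI.

A simply oblique cut would do that, but your rigid search should already absorb it. Gentle knife bowing should fit within the curved surface, and one stroke per face makes a sawing step unlikely. MIND could settle on the wrong sulcus, or glare could mislead it, though neither readily explains the same one-sided failure on several slabs. MRI distortion is also unlikely to change abruptly at the midline.

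The tissue itself can change abruptly there. The two cingulate gyri face each other across the interhemispheric fissure, joined only indirectly through the callosum beneath. With no embedding, one hemisphere can slide forward or rotate relative to the other as the brain settles or the knife presses. A perfectly flat cut through that displaced brain then corresponds, in the MRI, to two surfaces with a step between them.

Your model fits one smooth surface to the whole photograph. Its 3 mm allowance may be large enough, but it cannot jump across a narrow fissure. It would plausibly fit the left and miss the adjacent right cortex, just as you describe. Stronger in-plane warping could then make the wrong anatomy look right while leaving your blocks misplaced.

I think relative movement of the hemispheres is the most likely explanation, though the 2 mm contour error does not tell you its size in depth. Mask the photographs and MRI into left and right, and fit each side separately from the rigid stage onward, blending the solutions only through the callosum, where the tissue is continuous. Inspect the result before any in-plane warping: the right outlines should recover, with similar offsets in neighboring slabs, and landmarks in both cingulates and the callosum should fall within 1 mm. If they do, place your blocks from those separate fits.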